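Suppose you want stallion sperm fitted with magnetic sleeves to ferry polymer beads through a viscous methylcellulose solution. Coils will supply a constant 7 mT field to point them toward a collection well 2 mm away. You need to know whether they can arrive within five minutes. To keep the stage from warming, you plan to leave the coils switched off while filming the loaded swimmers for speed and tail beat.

**1. Why might these films give the wrong verdict?**

They assume that the field only sets direction. Bull sperm with 20 µm magnetic caps, in watery medium near a permanent magnet, swim about 1.6 times as fast along their paths at 5–10 mT. Measuring them without the field underestimates guided path speed by about 40%. Should your swimmers share that response, you might abandon a carrier that can meet the deadline. With a different species, sleeve, fluid and field source, though, your gain could be larger, smaller or absent, so multiplying by 1.6 will not settle the matter.

**2. What should you record instead?**

Place loaded swimmers in the working solution and chamber, and hold the temperature steady. Follow about ten individuals with the coils off, then at 7 mT, then off again. A return to the starting speed helps separate a response to the field from gradual changes in the sample.

At each stage, film for three seconds at 500 frames per second and smooth the positions over about 0.1 seconds. Divide smoothed path length by elapsed time for path speed, and measure straight-line progress as well. Obtain beat frequency from flagellar curvature, then calculate distance per beat as path speed divided by frequency. Examine both quantities. In capped bull sperm, each beat covers more ground in the field while frequency shows no measurable shift, so counting beats alone would miss the effect.

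**3. Which number decides whether the beads arrive in time?**

Use the rate of progress toward the well with the coils on, since a swimmer can move quickly along a winding track and still advance slowly. Travel time is distance divided by that rate. Covering 2,000 µm in 300 seconds requires about 6.7 µm per second. Accept the design if the loaded swimmers' progress at 7 mT comfortably exceeds that value.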